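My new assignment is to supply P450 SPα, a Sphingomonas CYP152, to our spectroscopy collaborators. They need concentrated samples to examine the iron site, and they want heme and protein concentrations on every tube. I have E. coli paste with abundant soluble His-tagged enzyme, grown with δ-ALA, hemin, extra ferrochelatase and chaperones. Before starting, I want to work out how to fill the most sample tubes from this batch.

Their signal comes from heme, so protein mass is the wrong thing for me to maximize. With expression this heavy, perhaps every second molecule has an empty pocket, however well the cells were fed. A same-day purification would carry those molecules into the tubes. An overnight soak of the lysate with hemin should bring occupancy to around three in four and give me some 50% more holoenzyme.

I'll clear the extract, drop out nucleic acids with 0.1% polyethylenimine, spin, and assay the protein. My dose is 0.02 times the mass of all protein present, including host protein. If I have 60 mL at 25 mg/mL, I need 30 mg hemin. It gets 16 hours, and I'll use the cold room and foil. Afterward I'll pellet any precipitate, then let Ni-NTA and desalting strip the excess. I won't chase full occupancy with another soak.

I can't assume every CYP152 responds, so I'll carry an untreated sample through for heme content and activity. Stray hemin would confuse their spectra, so I'll also check the Soret band, its response to fatty acid, and turnover per heme.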